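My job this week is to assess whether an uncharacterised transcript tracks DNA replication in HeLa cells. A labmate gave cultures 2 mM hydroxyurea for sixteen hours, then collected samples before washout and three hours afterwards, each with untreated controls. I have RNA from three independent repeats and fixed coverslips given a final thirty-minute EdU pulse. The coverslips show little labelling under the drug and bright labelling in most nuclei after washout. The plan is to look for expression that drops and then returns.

I should use the planned test and require both a fall and a rebound. That requirement misleads when replication fails to restart. Juvenile liver fluke given 25 mM hydroxyurea for a week, for example, can resume growing while EdU-positive nuclei remain scarce, so a real neoblast transcript would be expected to stay low. My coverslips settle the matter for these cultures. The pulse was given after washout and most nuclei took it up, so DNA synthesis has resumed. I have no reason to pilot another dose.

1. I will count the fraction of EdU-positive nuclei in each repeat, using the same imaging settings throughout, to have numbers to set beside the expression data.

2. I will make cDNA with random primers, because my positive control will be a replication-dependent histone transcript, which lacks a poly(A) tail.

3. I will run qPCR for the candidate, the histone and reference genes, checking that the references hold steady across conditions.

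4. I will normalise to the references and divide each treated value by the untreated value from the same time point. With amplification efficiencies near 100%, that ratio is 2 raised to the power of minus ΔΔCt.

5. I will advance the candidate if it falls under the drug and rises after release consistently across repeats. The histone will show what a replication-linked response looks like, since mRNA need not change in proportion to EdU counts. An overshoot would be unsurprising, because the released cells are enriched in S phase.

6. I will count a transcript that stays low while EdU and the histone recover as failing this test. If it passes, I will check it in untreated cells by combining in situ detection with an EdU pulse, since relief from drug stress could also produce a rise.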